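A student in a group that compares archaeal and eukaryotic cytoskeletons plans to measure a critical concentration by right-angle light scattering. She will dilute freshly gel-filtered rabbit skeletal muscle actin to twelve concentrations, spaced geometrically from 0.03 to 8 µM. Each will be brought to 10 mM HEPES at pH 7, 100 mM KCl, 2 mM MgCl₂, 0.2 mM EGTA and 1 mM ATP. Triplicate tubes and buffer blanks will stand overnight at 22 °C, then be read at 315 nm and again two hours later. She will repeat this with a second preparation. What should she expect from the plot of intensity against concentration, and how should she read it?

The plot should show a nearly flat baseline followed by an approximately straight rise. Monomers scatter very little, and above the critical concentration additional actin enters filaments, whose scattering is roughly proportional to their mass. With this much potassium, magnesium and ATP, the bend should probably fall near 0.1 to 0.2 µM. The series places about three or four points below it and eight or nine above, although the lowest will be barely distinguishable from buffer.

Blank subtraction is valid only if the tubes differ from the blanks in little besides actin. Carried-over storage buffer increases with concentration, but every tube is brought to the same final conditions, and EGTA with excess magnesium should make residual calcium unimportant. Neither ATP nor protein absorbs appreciably at 315 nm, so absorption should not bend the line. Gel filtration removes aggregates that could raise the baseline, while dust should appear as disagreement among triplicates.

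Dilute tubes also nucleate more slowly than concentrated ones, which could push the apparent threshold upward. Overnight incubation is probably sufficient, however, and a continuing rise at the second reading would reveal a substantial lag. Steady-state hydrolysis is too slow to exhaust 1 mM ATP in that time, and the second preparation offers a check on an unusually inactive batch.

The experiment can go ahead unchanged. Once the two readings agree, blank-subtracted intensity should be plotted on linear axes, since a logarithmic concentration axis turns the straight rise into a misleading curve. The critical concentration is the intersection of the baseline and the rising line, fitted separately for each preparation and weighted by replicate scatter so that the highest points do not dictate the answer.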